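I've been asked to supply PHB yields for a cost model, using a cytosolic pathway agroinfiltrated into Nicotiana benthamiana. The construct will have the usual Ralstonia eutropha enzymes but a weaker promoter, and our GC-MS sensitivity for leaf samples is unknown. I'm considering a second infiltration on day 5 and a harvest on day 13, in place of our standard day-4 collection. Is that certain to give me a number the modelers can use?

No, it isn't certain for this construct. The schedule does give quantifiable PHB with a polycistron of SYNZIP2-tagged R. eutropha enzymes, but lower output or a less sensitive assay may change the time I need.

It is still my best starting point. If I collect only on day 4, a working pathway can show no polymer, and I could hand the modelers a false zero. That early blank is thinly documented and comes with no detection limit, so I can't predict where our instrument stands.

I'll run my construct beside a reference one, with three sets of leaves for each. One comes off on day 5, one on day 13 after a single infiltration, and one on day 13 after an identical mixture is reapplied on day 5. Pathway-free leaves will follow each treatment, and I'll note damage. Since either time or redosing might produce the benefit, I'll cost both unless the late yields match. If everything is blank, PHB-spiked leaf will test the assay.

I'll go ahead with the longer schedule and promise no figure until it is measured.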